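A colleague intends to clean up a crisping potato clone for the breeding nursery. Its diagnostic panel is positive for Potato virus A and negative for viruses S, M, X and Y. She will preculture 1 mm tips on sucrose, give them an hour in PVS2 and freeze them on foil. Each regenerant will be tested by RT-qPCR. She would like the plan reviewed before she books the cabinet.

The plan suits this infection. The thing to check in any such proposal is whether the potato carries virus S, alone or alongside A or M. Virus S remains after an ordinary exposure and freezing, however well the plants grow. Its presence would justify pretreating the shoots with ribavirin or heat.

Her panel shows only virus A, which ordinary cryotherapy removes from some regenerants. She therefore has no reason to stretch the exposure to 135 minutes. That is a thinly supported last resort for virus S, and it would cost her at least 95% of the tips.

Some of her plants may still carry virus A, so each regenerant should remain a separately numbered line, and she should cut enough tips to have several to choose from. Recovery should be scored as organized shoots, because a tip can survive without ever making a plant. She should test at three months, then retest the negatives after three months in the greenhouse.

I recommend going ahead with the one-hour exposure and keeping the lines that pass both tests.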